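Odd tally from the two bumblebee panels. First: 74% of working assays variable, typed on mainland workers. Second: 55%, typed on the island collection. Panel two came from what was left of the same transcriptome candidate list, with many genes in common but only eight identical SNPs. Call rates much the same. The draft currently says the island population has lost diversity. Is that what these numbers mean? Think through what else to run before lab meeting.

No, I can't claim that yet, because panel and population changed together. My best bet is that panel two is weaker, since the best candidates went into panel one and the leftovers probably include more rare variants and sequencing errors. Shared genes don't make the SNPs equivalent. Any retried after a monomorphic result are more likely to be monomorphic again, probably because the same faulty reads or rare haplotype support both SNPs. Similar call rates only show that the assays work, and eight common SNPs are too few.

The deciding run is both panels on the same 24 to 30 bees from each population, one female per colony. If time is short, I'll put panel two on mainland workers. A result near 55% would implicate the panel, while one near 74% would make an island difference credible.

Before the meeting, I can split panel two by each gene's history: untried, failed, monomorphic or variable. Failed genes should do about as well as untried ones. If both are near 74% and the deficit sits in previously monomorphic genes, that points to the panel. I can also compare the panels' discovery read depths and minor allele counts, and subsample to equal numbers of bees. I should check the island collection for haploid males and sisters too, since both reduce the variation sampled.

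With matched data, I'll compare expected heterozygosity and rarefied allelic richness, bootstrapping over genes. If the transcriptome came from mainland bees, even that favours the mainland, so microsatellites or RAD sequencing would be the independent check. Showing actual loss would take historical specimens or demographic evidence.

For now, the draft should read: "The proportions of polymorphic loci are not directly comparable because the populations were typed with different panels."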